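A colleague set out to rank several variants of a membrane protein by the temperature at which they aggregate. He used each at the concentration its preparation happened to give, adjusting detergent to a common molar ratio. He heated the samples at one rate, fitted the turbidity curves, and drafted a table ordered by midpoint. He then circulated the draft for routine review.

The table may partly rank preparation yields. At a common ratio, the richer samples also contain more detergent, whose protection can exceed the harm from extra protein. A large existing excess of micelles does not rule this out. Nor can he argue that a concentrated variant scored well despite a handicap, since concentration may have helped it.

He should take one variant through two series, changing protein about fivefold with detergent constant, and changing both about eightfold in proportion. The slopes may have opposite signs. Support for this pattern is limited to a barrel in LDAO, and helical proteins or denaturing detergents may behave differently, so both slopes need measuring.

After checking folding and oligomers, he should scan at 340 nm against detergent-matched blanks, using several rates from 0.5 to 5°C/min. He can then select a low protein concentration with good folding, finished transitions and linear trends. The ranking should be repeated on independent preparations with protein, detergent and heating rate all identical.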